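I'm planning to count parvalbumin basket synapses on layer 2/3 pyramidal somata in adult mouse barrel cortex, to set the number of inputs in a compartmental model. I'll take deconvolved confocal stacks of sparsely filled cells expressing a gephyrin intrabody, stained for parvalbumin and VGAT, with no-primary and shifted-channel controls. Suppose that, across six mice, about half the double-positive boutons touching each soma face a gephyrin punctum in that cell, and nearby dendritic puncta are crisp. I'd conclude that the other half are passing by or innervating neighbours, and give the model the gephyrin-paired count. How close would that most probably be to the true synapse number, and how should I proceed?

The conclusion requires half the touching boutons to be bystanders, so I should estimate how many bystanders there is room for. A soma has roughly 500 square micrometres of surface. If anything centred within half a micrometre looks like a contact, the relevant shell is about 250 cubic micrometres. Inhibitory synapses occur at around 0.1 per cubic micrometre, and perhaps half are parvalbumin positive, giving about a dozen chance contacts. I would expect several dozen real basket synapses on the soma. These are rough figures, but they suggest that bystanders are nearer a fifth of contacts than half. Directly abutting somata could add some, though only over limited patches of membrane.

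The alternative is that real synapses lack a detectable punctum. The intrabody reports accumulated gephyrin, and a small or sparse scaffold can fall below threshold while the synapse still works. Perisomatic synapses also have dystrophin-associated anchoring machinery, and their receptor clustering need not depend entirely on gephyrin, though labs differ on how often these synapses lack detectable gephyrin. Detection is harder at the soma, where unbound probe in a large volume raises the background and the upper and lower surfaces suffer from poor axial resolution.

Crisp dendritic puncta show that the probe works in thin processes, but do not establish its sensitivity at the soma. The no-primary and shifted-channel controls address false positives, and consistency across six mice cannot expose a shared detection failure.

I therefore expect the gephyrin-paired count to be too low, most probably around 55 to 70% of the true number. I am fairly confident about the direction and less so about the size. I would treat it as a lower bound and provisionally give the model about 80% of all touching double-positive boutons. Before fixing that value, I would calibrate a subset of cells using expansion microscopy with a GABA-A receptor subunit such as gamma2, asking how many gephyrin-negative contacts face a receptor cluster in the filled cell's own membrane.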